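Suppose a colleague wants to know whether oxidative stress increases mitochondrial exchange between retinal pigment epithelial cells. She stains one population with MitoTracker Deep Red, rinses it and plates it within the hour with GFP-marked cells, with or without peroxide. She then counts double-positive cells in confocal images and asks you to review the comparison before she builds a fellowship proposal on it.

Recently stained donors can leak dye into recipients, so her counts could overstate exchange. She should give recipients filtered medium conditioned, for the whole assay length, by donors rested 1 or 24 hours, with and without peroxide, using unstained-donor medium as background. The first remedy to try is staining a day early, washing well and resting donors for 24 hours without dye. If their medium still stains, she should lower the dose or extend the rest. She should then repeat the comparison, confirm it with a genetic mitochondrial label, and base the proposal on that.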